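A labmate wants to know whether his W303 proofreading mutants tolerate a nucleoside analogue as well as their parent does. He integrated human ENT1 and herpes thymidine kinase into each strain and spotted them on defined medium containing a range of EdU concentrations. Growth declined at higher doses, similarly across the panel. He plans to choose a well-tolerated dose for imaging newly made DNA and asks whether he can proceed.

His design is appropriate. A transporter with one kinase becomes a questionable choice when the aim is sensitivity to araA and araC. Those drugs are limited mainly by their first phosphorylation, and on defined medium lacking thiamine, adenine, uracil and leucine, human ADK plus DCK suffices without added transport. His compound, however, is EdU, a thymidine analogue. Herpes thymidine kinase activates it and ENT1 improves its entry, so both genes are doing useful work. He should finish the job in the ordinary way.

1. Verify the integration in every strain and check that expression is comparable, because differences in the cassette can change both toxicity and signal.
2. Repeat the dilution spots with independent transformants, starting from equal cell densities. Include drug-free plates and a strain without the cassette.
3. Score each strain against its own untreated growth, so that a naturally slow mutant is not called sensitive. Take forward concentrations that the whole panel tolerates.
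4. Give exponentially growing cultures a short EdU pulse in the medium intended for imaging. Several days on agar provide only a rough guide to a brief exposure in liquid, so try a few doses and pulse lengths.
5. Fix and permeabilise the cells, perform the fluorescent click reaction and counterstain the DNA. Process cells that received no EdU in parallel to establish background.
6. Choose the lowest dose and shortest pulse that give clear nuclear labelling, and keep these and the microscope settings constant across strains. If he intends a chase, he should also check cell-cycle progression by flow cytometry, since incorporated EdU can delay it.

If the repeat agrees, he can report that the mutants and parent have similar EdU tolerance under these conditions and begin imaging with the strains he already has.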